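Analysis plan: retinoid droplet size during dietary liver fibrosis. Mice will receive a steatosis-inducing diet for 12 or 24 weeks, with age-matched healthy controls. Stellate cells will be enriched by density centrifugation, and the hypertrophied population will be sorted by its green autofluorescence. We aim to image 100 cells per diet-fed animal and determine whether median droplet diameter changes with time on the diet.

Collection will be restricted to green-bright events of medium side scatter, resolved on a linear axis using the 561 nm laser where possible. The highest-scatter events will be excluded because they mainly yield opaque cells without measurable droplets, despite passing fluorescence purity checks. As evidence for this boundary is limited, we will score 100–200 test-sorted cells per band microscopically and place the ceiling where opaque cells start to predominate. Anticipating roughly half intact, we will sort 200–300 events per animal, increased for measured losses. Only visibly intact cells will be imaged, on the day of sorting.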